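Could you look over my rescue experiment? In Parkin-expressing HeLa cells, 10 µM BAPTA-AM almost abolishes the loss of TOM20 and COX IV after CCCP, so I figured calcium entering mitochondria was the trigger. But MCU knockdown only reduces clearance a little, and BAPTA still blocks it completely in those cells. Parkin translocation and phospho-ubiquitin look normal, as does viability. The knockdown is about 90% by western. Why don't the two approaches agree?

Most likely BAPTA is blocking a step that doesn't depend on mitochondrial calcium uptake. It buffers calcium throughout the cytosol, and normal Parkin recruitment and phospho-ubiquitin place the block downstream of the trigger. CCCP also collapses the potential that drives uptake through MCU, so a small knockdown effect is expected, even allowing for residual channel.

I'd consider these explanations, in order:

1. BAPTA is inhibiting autophagy generally, which can happen at 10 µM in viable cells, since autophagosome formation and lysosomal fusion are calcium-sensitive. Test Torin 1 (250 nM, 4 hours) with and without BAPTA-AM, adding 100 nM bafilomycin A1 to parallel wells, and blot LC3 and p62. Little LC3-II accumulation with bafilomycin suggests blocked formation, while high LC3-II that rises no further suggests blocked degradation.
2. The effect is calcium-independent. Compare a low-affinity analogue such as 5,5'-difluoro-BAPTA-AM, checking calcium buffering alongside. Equal inhibition despite weaker buffering suggests an off-target action.
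3. Outer membrane protein turnover is impaired. Much TOM20 loss is proteasomal, so check MFN2 degradation at 1 to 2 hours, with MG132 as a control.

Run the flux test first, at 2.5, 5 and 10 µM BAPTA-AM, adding untreated and CCCP wells with and without bafilomycin. Halving the dose may spare flux, but that needs checking in your HeLa cells. If a dose inhibits clearance while the LC3-II rise with bafilomycin stays close to vehicle, a selective calcium requirement becomes plausible, and I'd confirm it with mt-Keima and cytosolic parvalbumin expression. If none does, BAPTA can't identify your trigger, and MCU knockout with re-expression, using oligomycin/antimycin, is the cleaner test.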